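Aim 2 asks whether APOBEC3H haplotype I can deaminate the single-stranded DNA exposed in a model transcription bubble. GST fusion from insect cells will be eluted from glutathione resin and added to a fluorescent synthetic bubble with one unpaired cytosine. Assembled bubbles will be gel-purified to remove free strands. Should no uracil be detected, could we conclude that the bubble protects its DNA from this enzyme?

Review. Most readers would ask about unannealed strands confusing the result, but gel purification answers them.

My concern is that protection would be inferred from nothing happening. A target always looks resistant if the agent sent against it was disabled beforehand, so the inference depends on the agent still working in the form actually delivered.

That is doubtful here. This fusion has been described as clearly active on its resin and undetectable after elution, although the loss is neither quantified nor explained. You could credit the bubble with shielding a cytosine that working enzyme would readily attack.

A negative from the eluate would demonstrate neither a protected substrate nor an inherently inactive enzyme. Please revise the aim to use freshly washed beads, with capture and assay on the same day. Start with 18 µL of 50% slurry and 2 µL of 1 µM substrate, kept suspended for two hours at 37°C. Give a parallel aliquot the labelled strand alone, and include E56A catalytic mutant beads. Claim that the bubble is a poorer substrate only if the same batch of beads clearly deaminates the free strand while sparing the bubble.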